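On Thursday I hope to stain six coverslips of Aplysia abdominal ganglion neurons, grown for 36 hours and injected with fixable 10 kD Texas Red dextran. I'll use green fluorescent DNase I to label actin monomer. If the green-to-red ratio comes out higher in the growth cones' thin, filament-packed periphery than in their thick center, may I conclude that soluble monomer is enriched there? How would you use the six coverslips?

Fix three first, and detergent-extract three alive in filament-stabilizing buffer before fixing. Your ratio corrects thickness but includes staining that resists washout. In cultured Aplysia cones, most peripheral staining washes out while proportionally more persists centrally, so the remainder doesn't explain peripheral enrichment.

Stain and image everything alike, subtract background, and calculate each region's mean green signal in extracted cells over that in fixed-first cells. Report large, unequal fractions, and check longer extraction and mitochondrial overlap before correcting, since genuine monomer may linger. With small or equal fractions, keep your green-to-red ratio.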